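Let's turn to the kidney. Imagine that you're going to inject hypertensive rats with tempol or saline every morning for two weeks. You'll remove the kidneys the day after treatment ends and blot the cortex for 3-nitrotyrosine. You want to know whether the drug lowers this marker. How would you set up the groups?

Add a collection soon after dosing, trying 30 minutes first, with saline rats timed identically. Tempol's effect on this blot can be brief. In imiquimod-inflamed mouse skin, it appears within half an hour and is gone a day later. Whether kidney behaves that way is something you need to check. Stagger the injections, freeze tissue immediately, and compare tempol with saline at both times. An early fall alone means that next-day sampling misses the effect. If neither time shows one, try other intervals or another assay before dismissing the drug.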